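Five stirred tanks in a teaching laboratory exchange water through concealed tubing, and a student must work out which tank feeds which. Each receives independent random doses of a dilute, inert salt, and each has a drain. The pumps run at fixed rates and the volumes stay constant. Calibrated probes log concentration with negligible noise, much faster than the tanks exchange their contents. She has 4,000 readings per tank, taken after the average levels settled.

The right analysis follows from the salt balance.

1. Let c_i be the concentration in tank i, V_i its volume, Q_i its total outflow, q_ij the flow from j into i, and u_i the dosing rate. Conservation gives V_i dc_i/dt = Σ_j q_ij c_j − Q_i c_i + u_i.

2. Inspect the couplings. If terms such as c_j² linked the tanks, a linear fit could invent connections throughout the network that survive surrogate testing. That would call for a nonlinear cross-check, such as partial mutual information on mixed embedding. Here the salt is inert and the flows and volumes are fixed, so every coupling is linear. The usual analysis applies.

3. Subtract the means to obtain deviations x. Over a short interval Δt, x(t) ≈ A_1 x(t − Δt) + e(t), where e represents random dosing. The off-diagonal entries of A_1 are q_ij Δt/V_i, so they mark the tubes.

4. Allow for travel time by including further lags: x(t) = Σ_m A_m x(t − mΔt) + e(t). Fit this autoregressive model by least squares, choosing its order by the Bayesian information criterion.

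5. Take the Fourier transform. This gives A(f)X(f) = E(f), where A(f) = I − Σ_m A_m exp(−2πifm/fs) and fs = 1/Δt.

6. Normalise each squared magnitude by its column total. The result, |A_ij(f)|²/Σ_k|A_kj(f)|², is the partial directed coherence from j to i.

7. Randomise each channel's phases independently and refit, at least 100 times. Keep links that exceed the surrogate threshold at the chosen significance level, and report these as the plumbing.

Published experience with such measures is mixed, so check the implementation on about 100 simulated records from a known tank layout, matching the data's length and spectra. Absent tubes should appear at roughly the significance level or less.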